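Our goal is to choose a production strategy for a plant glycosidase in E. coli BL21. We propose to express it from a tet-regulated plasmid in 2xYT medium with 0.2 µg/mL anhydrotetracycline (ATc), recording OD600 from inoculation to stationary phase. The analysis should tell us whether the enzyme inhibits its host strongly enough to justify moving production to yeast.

The primary comparison will be between the glycosidase strain and its matching empty vector, both induced at OD600 0.5. Inducing at the start and comparing with untreated cells could wrongly implicate the enzyme. In E. coli CFT073 in LB, this dose at inoculation slows carriers of empty pASK-IBA3plus or pASK-IBA5plus without significantly affecting plasmid-free cells, whereas addition at 0.5 produces no detectable slowing. Whether our BL21 system behaves likewise is unsettled, so we will start with the later timing and verify it.

Three independent cultures each of the construct, empty-vector and plasmid-free strains will grow without ATc to 0.5, then be divided into induced and uninduced portions. We will interpret the construct curves only if the two empty-vector curves agree.

Should we need more doublings to resolve a gradual effect, we will induce earlier only after showing that ATc at that time leaves empty-vector growth unchanged in our medium and antibiotic. We will move to yeast if the construct consistently stalls while the identically induced control keeps growing.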